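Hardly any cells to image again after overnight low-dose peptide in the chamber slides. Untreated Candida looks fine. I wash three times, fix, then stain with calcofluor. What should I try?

You're most likely washing them away. Peptide-treated Candida often stays as yeast or loose clumps, while untreated cells form hyphae that grip the slide. Alternatively, your low dose may prevent growth overnight, especially with a small inoculum.

Look at the wells before touching them, then check the first wash. If cells are there initially, skip washing, add calcofluor directly at about 5 to 10 µg/ml and image after ten minutes. This needs coverslip-bottomed chambers and an inverted microscope. Otherwise, add formaldehyde directly to 4% for 30 minutes, collect everything, spin down and mount. Concanavalin A coating also helps retention.

If the wells are already sparse, try twofold to eightfold less peptide, or let cells establish first and treat for two to four hours. A salt-tolerant cationic peptide may need a dose below the one that kills in buffer, even in growth medium. Handle controls identically.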